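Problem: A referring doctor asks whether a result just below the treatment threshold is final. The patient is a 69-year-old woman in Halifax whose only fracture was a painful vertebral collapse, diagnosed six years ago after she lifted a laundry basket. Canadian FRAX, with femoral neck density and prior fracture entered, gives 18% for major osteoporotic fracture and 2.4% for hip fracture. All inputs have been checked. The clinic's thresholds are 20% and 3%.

Multiply her major osteoporotic probability by 1.3, giving 23.4%, which crosses the threshold. Her hip probability stays at 2.4%. The prior fracture input is blind to site, so FRAX underestimates major risk after an old clinical vertebral fracture, even with bone density included.

For patients with at least two qualifying low-trauma fractures, all over two years old, use 1.3 once for major risk and 1.7 for hip risk. Leave a solitary hip fracture unadjusted. Give the doctor both values, because the correction has only been validated internally.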